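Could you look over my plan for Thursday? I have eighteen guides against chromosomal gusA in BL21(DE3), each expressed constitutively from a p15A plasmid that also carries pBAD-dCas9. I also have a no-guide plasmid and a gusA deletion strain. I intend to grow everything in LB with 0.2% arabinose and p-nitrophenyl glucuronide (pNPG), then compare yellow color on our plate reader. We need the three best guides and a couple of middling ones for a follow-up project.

A quick run of that plan would probably make even your poor guides look effective. Arabinose at 0.2% keeps GusA low despite pNPG, probably through catabolite repression. A matched control would reveal this, but you would still lack the range to tell best from middling. Leave the arabinose out. On a plasmid like yours, uninduced pBAD can leak enough dCas9 for about 100-fold knockdown, even when the protein is faint on a Western blot.

1. Use Thursday for a pilot. Choose three guides targeting the non-template strand within about 500 bases of the start codon. Include the deletion strain and the no-guide strain, with an extra no-guide culture lacking pNPG.
2. Dilute overnights 1:50 into selective LB with 1 mM pNPG and no added sugar. Grow for three hours at 37°C. Avoid 2–5 mM pNPG, which slows growth.
3. Wash away the accumulated yellow product, record OD600, and permeabilize with SDS and chloroform. Your guides also repress the downstream transporter gene, so intact-culture color mixes uptake with enzyme activity.
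4. Add 20 µL of cells to 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5. Read at 405 nm every minute at 37°C.
5. From the linear region, calculate units as 1000 × absorbance change per minute / (0.02 mL × OD600). Divide the pNPG-induced control's units by each guide's units for fold knockdown.

Look for pNPG to raise the control roughly 100-fold and for good guides to pull it back toward baseline. If so, screen all eighteen this way. Only if every guide is weak should you titrate arabinose up from very low doses, keeping those that preserve control activity. No harmless dose is established. Driving dCas9 from the gusA promoter is another option. If your follow-up needs timed knockdown, it will need a tighter promoter than pBAD.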